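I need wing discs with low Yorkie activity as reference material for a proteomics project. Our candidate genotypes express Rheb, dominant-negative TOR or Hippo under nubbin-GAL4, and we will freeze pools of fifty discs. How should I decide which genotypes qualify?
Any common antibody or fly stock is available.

Two candidates alter metabolism broadly, and such treatments can shift an indirect marker independently of whatever it represents. Dormant malaria parasites, for instance, can seem to escape a drug at host-toxic doses, perhaps because liver cells stop clearing the damaged ones. Your markers could likewise admit Rheb wrongly and exclude TOR inhibition wrongly.

Excess TOR activity lowers both DIAP1 protein and bantam, apparently by another route, without detectably weakening Yorkie. TOR inhibition makes pouch Yorkie more nuclear and less phosphorylated while reducing its binding and output.

Select by transcription, using fj-lacZ, ex-lacZ and a minimal diap1 enhancer, with Yorkie knockdown as the benchmark. Don't trust ex-lacZ alone, which can miss TOR inhibition at 25°C. Accept genotypes whose reporters fall, ideally with reduced enhancer occupancy.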